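Picture an infected Arabidopsis plant with leaves that are curled but still green. It has received a resistance gene, and carries far less virus than its yellow neighbour. Grade the two on a single sickness scale, though, and the shared curling makes them look much alike.

Or picture patients whose old fractures are entered in Canada's FRAX calculator simply as "yes". Those with spinal fractures share a category with people at lower risk, and receive too reassuring a forecast. Each time, a pronounced feature is watered down by its company.

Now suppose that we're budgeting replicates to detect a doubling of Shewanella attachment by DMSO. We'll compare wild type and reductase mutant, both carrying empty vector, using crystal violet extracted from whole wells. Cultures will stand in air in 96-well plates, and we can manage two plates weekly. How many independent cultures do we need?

That depends on how much of the doubling survives into our number, because this number has mixed ingredients too. DMSO-driven biofilm forms mainly on the bottom, our equivalent of yellowing or spinal fractures. The ring at the liquid surface supplies the watering down, and an empty plasmid can inflate it greatly. If the bottom provides a tenth of the untreated stain, doubling it lifts the total by just 10%. A study sized for twofold would probably miss that.

Fracture forecasts can be rescued with known multipliers, but we must measure our own strain. Run a pilot with both vector strains and their plasmid-free counterparts, with and without DMSO. Before dissolving anything, photograph the wells from the side and below, and assess ring and bottom separately. If rings are heavy or unequal, declare imaged bottom staining the primary outcome, and calculate the replicate number from its variation between independent cultures.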